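Disabling one function often disables another that uses the same parts. Depleting Sec22b to stop deliveries from the endoplasmic reticulum can also remove endosomes involved in antigen presentation, possibly by misrouting. The deliveries may then receive undue credit for presentation.

Likewise, a mutation intended to separate paired BRAF kinases also loosens the binding of some inhibitors. A weaker drug response then exaggerates the importance of pairing, because less drug may be bound in the first place.

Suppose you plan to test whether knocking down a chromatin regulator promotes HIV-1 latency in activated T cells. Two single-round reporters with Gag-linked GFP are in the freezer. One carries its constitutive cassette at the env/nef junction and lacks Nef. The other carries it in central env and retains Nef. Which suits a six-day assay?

Each trades away a region, so consider what else could go with it. Central env doubles as the tat/rev intron. Tat and Rev, like the endosomes and drug binding, can be unintended losses when a cassette goes there. The resulting artificial latency could mask your knockdown's effect. This is not seen in every laboratory, so verify it locally.

1. Choose the cassette downstream of the second tat and rev exons, despite the loss of Nef.
2. Transfect reporter and parent, and compare spliced tat/rev RNA normalised to gag.
3. Infect across several doses, since latency declines with increasing inoculum.
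4. Divide double-positive cells by all transduced cells, and compare constructs or knockdowns at matched total infection.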